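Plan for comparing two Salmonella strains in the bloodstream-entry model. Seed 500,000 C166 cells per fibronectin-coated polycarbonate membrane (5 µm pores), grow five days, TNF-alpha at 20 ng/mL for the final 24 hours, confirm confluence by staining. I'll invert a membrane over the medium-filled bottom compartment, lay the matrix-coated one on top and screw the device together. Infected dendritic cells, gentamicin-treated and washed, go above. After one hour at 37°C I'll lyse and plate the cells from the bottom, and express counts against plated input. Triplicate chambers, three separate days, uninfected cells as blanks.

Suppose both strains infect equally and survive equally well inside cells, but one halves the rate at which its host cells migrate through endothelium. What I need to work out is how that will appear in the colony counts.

With the endothelial membrane inverted beneath the matrix, dendritic cells meet the matrix first and then cross the monolayer from its basal side, as they would when entering a vessel. Colonies from below reflect the number of infected cells that arrive multiplied by the viable bacteria each carries. Equal infection and survival make the second factor the same for both strains, and dividing by plated input corrects for differences in loading.

Free bacteria could pass through 5 µm pores and add a background that shrinks the difference, which uninfected blanks would not reveal. To matter, though, they would have to rival the number carried across in cells. Gentamicin treatment and washing remove nearly all of them beforehand, one hour allows little release or regrowth, and the monolayer is confluent. That contribution should be small.

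Only a small fraction of the dendritic cells should cross within an hour, so the upper pool will not run down and arrivals should be roughly proportional to migration rate. I'll average the triplicate chambers and compare strains within each day, treating the three days as the independent replicates.

The slower strain should give about half as many colonies relative to input. If the other strain returns 2% of input, for example, this one will return about 1%, with no colonies from the blanks.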